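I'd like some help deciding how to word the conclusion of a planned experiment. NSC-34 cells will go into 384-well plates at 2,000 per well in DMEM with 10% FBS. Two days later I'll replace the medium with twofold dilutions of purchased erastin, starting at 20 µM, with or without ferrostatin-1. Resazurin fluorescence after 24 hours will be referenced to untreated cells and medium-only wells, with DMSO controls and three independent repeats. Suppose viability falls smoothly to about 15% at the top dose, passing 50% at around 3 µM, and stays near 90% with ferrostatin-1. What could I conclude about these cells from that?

Let's start with what could mislead us. Purchased erastin could have degraded, making sensitive cells look resistant. But we have a graded fall to 15%, so this batch is clearly active. Partial loss of potency would only mean that the true midpoint lies somewhat below 3 µM, which is already an ordinary value for erastin.

Next, resazurin measures reducing activity, so could we be seeing slowed growth or metabolism, with ferrostatin-1 merely propping up the signal? Arrest for 24 hours would cost us roughly half the signal at most, well short of 85%. Ferrostatin-1, at the usual micromolar or lower concentrations, is also unlikely to reduce enough dye to supply the missing 75 percentage points. It traps lipid radicals, so near-complete rescue points to death driven by lipid peroxidation, just as we expect when erastin blocks cystine uptake and depletes glutathione.

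We can therefore write: "Undifferentiated NSC-34 cells are susceptible to erastin-induced ferroptosis. In DMEM with 10% FBS, erastin reduced resazurin-measured viability with half-maximal loss at approximately 3 µM after 24 hours, and ferrostatin-1 almost completely prevented this loss." We should give the seeding density alongside, since the 3 µM figure belongs to these culture conditions.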